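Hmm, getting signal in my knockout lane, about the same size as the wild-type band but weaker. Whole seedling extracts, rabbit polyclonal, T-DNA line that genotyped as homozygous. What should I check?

My first suspect is a related protein that the polyclonal also recognizes, followed by residual expression from the T-DNA allele. Homozygous doesn't necessarily mean null, particularly with insertions in an intron, promoter or UTR, and one near the 3' end can leave an almost full-length protein.

Check the insertion position and compare your immunogen with its paralogs, then do RT-PCR with primers spanning the insertion and on either side. Correctly spliced transcript suggests a knockdown, which you can quantify and describe as such. If there is no intact transcript, and a near full-length truncation is impossible, cross-reaction is likely.

On the next blot, leave an empty lane between wild type and mutant to exclude spillover, and run the gel longer to resolve a doublet. Use fresh extract from genotyped plants, because a few wild-type seeds in a pooled sample would give exactly this result. Include a secondary-only strip, and compare with the Ponceau stain if the band is near 55 kDa, where Rubisco often picks up antibody.

For cross-reaction, try more dilute primary or preadsorb it against a membrane carrying mutant extract. Affinity purification helps with unrelated proteins but may not remove paralog recognition, and peptide competition won't distinguish a paralog either. If it remains ambiguous, a second allele or a CRISPR deletion is the best test.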